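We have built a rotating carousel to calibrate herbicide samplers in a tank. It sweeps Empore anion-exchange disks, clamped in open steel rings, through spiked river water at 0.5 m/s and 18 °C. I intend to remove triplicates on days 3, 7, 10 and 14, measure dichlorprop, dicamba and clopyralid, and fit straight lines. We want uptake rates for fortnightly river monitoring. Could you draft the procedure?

An uptake slope is useful only while the disk remains intact and well short of equilibrium. Your carousel exposes bare disks to the equivalent of a fast river, where they can begin losing integrity after about seven days. Your last two sets could be difficult to process at all, whatever cleanup you use.

1. Cover every exposed face with a 0.2 µm polyethersulfone membrane, and use the same assembly in the field. Save the open rings for screening lasting one to four days. The one-week lifetime has limited support and no established cause, so spin spare bare disks if you want to learn yours.
2. Soak the membranes in methanol overnight and rinse them. Treat the disks successively with acetone, methanol, water, 1 M sodium hydroxide and water, and keep them wet.
3. Measure recovery from spiked, dried disks using 10 mL of 9:1 ethyl acetate/acetic acid. Clopyralid may recover poorly, probably through strong binding. Remove all acetic acid by evaporation before methylating.
4. Run the carousel, adding removals on days 1, 2 and 5. Replace the spiked water before the samplers clear about 10% of its volume, measuring concentrations before and after each change.
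5. For each compound, fit mass to M(t) = M∞(1 − exp(−kt)), with plateau M∞ and rate constant k. The half-time is ln(2)/k.
6. Regress mass on time up to that half-time. Divide the slope by the mean water concentration to obtain the sampling rate, Rs.
7. Let the fastest-equilibrating compound set the field schedule. Covered disks can have half-times as short as six days, so a fortnight may underestimate concentrations. Lengthen the window only if later points barely alter the slope.
8. At retrieval, log each disk's condition, calculate concentration as M/(Rs × t), and compare replicates.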